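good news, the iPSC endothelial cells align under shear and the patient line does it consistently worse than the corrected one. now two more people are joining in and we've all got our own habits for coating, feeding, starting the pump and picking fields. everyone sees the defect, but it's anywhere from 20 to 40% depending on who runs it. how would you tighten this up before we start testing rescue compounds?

I'd agree on one protocol, then have everyone run both lines side by side from the same differentiation. The defect survives everyone's habits, which is encouraging, but that spread could hide a partial rescue.

Start with field selection, since it's the cheapest to check. Run everyone's existing images through one blinded script. If the spread shrinks, scoring was contributing. Then reimage a few slides at five to ten fixed positions along the channel center, away from the inlet and outlet. Whatever remains is probably culture or flow.

For the protocol, fix the coating lot, concentration and time, seeding density, passage window, and hours from last feed to flow. Use one saved pump program with a ramp, calibrate the flow, and photograph each monolayer beforehand against an agreed confluence standard. Watch each other do it once, because the differences that matter often never get written down. If someone still stands out, swap seeded slides to separate preparation from pump handling.

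For compounds, include vehicle-treated patient and corrected cells in every run, with matched DMSO, and express rescue as the fraction of that day's gap closed. Spread compounds across operators and confirm hits in three independent differentiations. Freeze a large bank of both lines now, and start once a half rescue would clearly exceed your replicate scatter.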